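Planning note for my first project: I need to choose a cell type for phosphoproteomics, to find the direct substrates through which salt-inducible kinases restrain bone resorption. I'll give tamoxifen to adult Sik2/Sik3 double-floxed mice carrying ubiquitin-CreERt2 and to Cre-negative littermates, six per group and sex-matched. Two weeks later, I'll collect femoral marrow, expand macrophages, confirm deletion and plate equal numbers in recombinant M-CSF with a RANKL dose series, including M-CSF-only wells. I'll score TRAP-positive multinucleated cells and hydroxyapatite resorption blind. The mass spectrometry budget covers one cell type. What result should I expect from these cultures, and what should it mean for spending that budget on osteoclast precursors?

We know that PTH inhibits salt-inducible kinases in osteoblasts and osteocytes, raising RANKL. Deleting Sik2 and Sik3 everywhere should therefore resemble sustained PTH signalling, with high turnover, more trabecular bone and altered marrow stroma. Resorption could rise in these mice even if the kinases restrain nothing within osteoclast precursors.

Can our cultures separate those possibilities? Both groups receive tamoxifen, so the drug itself is controlled. Recombinant cytokines equalise the stimulus in the dish, and the M-CSF-only wells would expose enough carried-over RANKL to drive differentiation. Confirming deletion tells us that undeleted cells haven't taken over.

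But our mutant cells will also have spent two weeks in very different marrow, which can change both the proportion of committed osteoclast progenitors and their responsiveness. Plating equal numbers of macrophages equalises neither. Several days of expansion may weaken that history, but we can't assume it disappears, and primed cells could shift the RANKL dose curve just as an intrinsic effect would.

So we might well see more TRAP-positive multinucleated cells and more resorption from mutant marrow, although that direction is an educated guess. We could get that result whether kinase loss within precursors helps differentiation, does nothing or even modestly impairs it. If the environment is responsible, we would spend our only mass spectrometry budget on cells downstream of the substrates we want.

We can remove that history by taking marrow from untreated mice of both genotypes and adding 4-hydroxytamoxifen in culture, then confirming deletion and running the same assays. We should include CreERt2 cells without floxed alleles, since Cre activation can itself impair growth.

The planned cultures carry too much risk of pointing to the wrong cell, so we should let deletion in culture decide. If it increases differentiation or resorption, precursors earn the budget. If it leaves them unchanged or reduced, we should spend it on osteocyte-like cells.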